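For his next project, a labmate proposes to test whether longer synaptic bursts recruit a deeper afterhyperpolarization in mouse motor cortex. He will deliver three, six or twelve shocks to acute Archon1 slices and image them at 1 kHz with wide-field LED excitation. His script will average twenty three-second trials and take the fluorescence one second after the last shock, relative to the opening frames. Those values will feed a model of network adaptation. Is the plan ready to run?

It needs one change, because as written it could produce the expected trend with no afterhyperpolarization at all. Longer bursts end later, so their measurement points fall further along any declining baseline. In one setup of this kind, and possibly others, Archon1 fluorescence declines by roughly 4–5% across three seconds, about double the average response to a brief burst. Averaging will preserve a decline that recurs on every trial, and the indicator's reputation from laser work on single cells offers no assurance.

He should interleave two sets of no-shock trials, each matching the burst trials in field, illumination, duration and number. From the first set's average, he should report initial brightness and the drop in both raw and percentage terms. He should then subtract that average from each burst average before reading off amplitudes.

The second set should go through the same subtraction and script, sampled at all three measurement times. Its apparent afterhyperpolarizations estimate how much the correction alone gets wrong.

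He should pass amplitudes to the model only where they, and the differences between burst lengths, are much greater than those false values. For anything smaller, he should obtain intracellular recordings first.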